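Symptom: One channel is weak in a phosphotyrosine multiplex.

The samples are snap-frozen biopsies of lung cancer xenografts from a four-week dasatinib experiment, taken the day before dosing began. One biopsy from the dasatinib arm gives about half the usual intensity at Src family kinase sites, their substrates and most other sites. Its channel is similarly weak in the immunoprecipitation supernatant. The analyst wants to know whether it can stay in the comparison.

Most analysts would first correct for unequal loading, and that is the right response here.

A biological explanation deserves attention when tissue is collected after weeks of dasatinib, because Src family kinases, their substrates and other targets can remain less phosphorylated for one to three weeks after the last dose. These biopsies preceded all dosing, so assignment to the drug arm cannot have suppressed anything. The equally weak supernatant points to less labeled peptide in that channel.

1. Find each channel's median peptide intensity in the supernatant.
2. Divide that median by the average of all channel medians to obtain a loading factor.
3. Divide the channel's phosphopeptide intensities by its factor. A factor of 0.5 doubles them.
4. Confirm that the corrected sample resembles other biopsies of the same model, and flag sites near the noise floor.

Keep the sample if it passes, and treat it as an ordinary untreated baseline. If it remains an outlier, review peptide yield, labeling efficiency and time to freezing, and prepare it again if tissue remains.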